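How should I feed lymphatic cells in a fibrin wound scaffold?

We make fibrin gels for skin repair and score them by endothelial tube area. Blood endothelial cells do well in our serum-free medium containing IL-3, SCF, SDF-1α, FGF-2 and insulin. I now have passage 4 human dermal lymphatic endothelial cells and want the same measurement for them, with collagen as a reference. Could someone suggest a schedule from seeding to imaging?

Best answer: Add four drugs to your medium, starting with the first feed. On those five factors alone, dermal lymphatic cells mostly make cords that seem to come apart, so you could reject a perfectly good scaffold. Excess contractility and regression signaling are suspected, though unproven.

1. Disperse the cells at 2 million/mL in your usual fibrin. For the reference, use 2.5 mg/mL collagen I and let it polymerize for 30 minutes.
2. Make Medium 199 with insulin-containing Reduced Serum Supplement II, 50 ng/mL FGF-2, and 40 ng/mL each of IL-3, SCF and SDF-1α. You need neither VEGF-C nor phorbol ester.
3. Add 10 µM forskolin and 100 µM IBMX to raise cyclic AMP, 10 µM SB239063 to block p38, and 10 µM tubacin to block HDAC6.
4. Feed as soon as the gels set. Give some gels of each material the factors alone.
5. Record time-lapse images from seeding, so you can tell tubes that never formed from tubes that collapsed.
6. Renew the medium, including all factors and drugs, at 48 hours. Fix at 72 hours.
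7. Stain for CD31, check for lumens in confocal cross-sections, and measure tube area at positions chosen beforehand.

Look for vacuoles inside cells, then opening lumens and branched networks over 48–72 hours. The cross-sections matter because a solid cord can resemble a tube from above.

The drugs encourage tubes in fibrin as well as collagen, but the support is mainly images and movies from one laboratory. Your factors-only gels will show how large the benefit is in your scaffold. Survival past 72 hours and performance with other lymphatic cell sources are unknown, so check before depending on either. If you want a cheaper recipe, leave out one drug at a time first.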